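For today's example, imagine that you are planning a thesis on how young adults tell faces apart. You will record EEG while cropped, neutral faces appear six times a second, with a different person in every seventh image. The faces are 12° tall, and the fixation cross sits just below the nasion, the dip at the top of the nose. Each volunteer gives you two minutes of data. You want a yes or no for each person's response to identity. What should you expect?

A hasty report would call anyone who misses significance poor at telling faces apart. One miss cannot support that, and your first question should be whether the display was responsible.

When does that happen? It happens when people shrink faces to around 3°, perhaps hoping to make fixation irrelevant. With two minutes of data, the weakened identity response often goes undetected, and most young adults pass at some fixation positions but fail at others. Meanwhile, the 6 Hz base response almost always stays significant, so everything looks healthy.

Now look at your design. Your faces are 12° tall, well beyond the roughly 6.7° at which detection levels off. They are large enough, and your cross is in a sensible place. You have no need for a size pilot.

So analyze as usual. First, compute each person's amplitude spectrum and pool the occipitotemporal electrodes. Second, locate the identity frequency, which is six divided by seven, or about 0.857 Hz. Third, sum harmonics one to nine, leaving out the seventh because it coincides with the base rate. Sum the corresponding neighboring bins in the same way. Fourth, subtract the neighbors' mean from the identity sum and divide by their standard deviation. A z-score above 1.64 counts as a detection.

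Expect a base response in nearly everyone and an identity response in most. A few misses occur even with large faces. When you get one, record that person again. If the failure repeats, try fixation on each eye, the nose and the mouth, recording twice at each, before you describe the person as a weak discriminator.

Keep the 12° faces, leave the cross where it is, and run the experiment as planned.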